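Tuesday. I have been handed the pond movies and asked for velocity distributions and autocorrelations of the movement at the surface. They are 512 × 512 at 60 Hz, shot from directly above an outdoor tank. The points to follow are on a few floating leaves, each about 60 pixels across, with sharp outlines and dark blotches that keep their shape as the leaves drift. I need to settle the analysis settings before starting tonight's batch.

Ripples look alike and keep deforming, which is probably why a Kanade-Lucas-Tomasi tracker can hop between them. If I were following bare water, I would want a 129 × 129 window, one pyramid level and a forward-backward allowance near 8 pixels. But my points sit on distinct leaves with stable markings, so each patch has a recognizable match in the next frame. A huge window would only mix in the surroundings. I will run the usual 31 × 31 window with three levels and a 0.25-pixel threshold.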